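A hasty reader would call the mutant dead. An altered form of the cancer protein EWS/FLI can barely activate a reporter gene through an isolated DNA repeat. Yet it works well on the natural promoter containing that repeat, possibly because nearby factors help it.

Biochemists can be similarly fooled by Bcl-xL. Clip off its membrane anchor and this protein, though still folded, can stop inhibiting a calcium channel, perhaps because it is no longer properly positioned. Both tests discard context and then understate what a protein can do.

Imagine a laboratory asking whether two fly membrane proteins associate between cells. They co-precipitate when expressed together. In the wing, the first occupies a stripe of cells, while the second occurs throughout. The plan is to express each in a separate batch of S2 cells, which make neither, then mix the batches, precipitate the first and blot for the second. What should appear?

Here, too, context has been trimmed away, with whatever support it provides. Like the repeat without its promoter, or Bcl-xL without its anchor, the bait has lost its usual setting: every stripe cell also carries the partner. A band may appear, but a blank could wrongly suggest that the proteins associate only within one cell.

Some baits need the partner in their own membrane to catch a second copy next door. That is known for one overexpressed mammalian pair, and is only a suspicion in flies. To check, add a mix in which bait cells also express the partner, and their neighbours express a differently tagged version. Blot specifically for the neighbours' tag. If the suspicion is right, only this mix should give signal above no-bait, empty-neighbour and combined-lysate controls.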